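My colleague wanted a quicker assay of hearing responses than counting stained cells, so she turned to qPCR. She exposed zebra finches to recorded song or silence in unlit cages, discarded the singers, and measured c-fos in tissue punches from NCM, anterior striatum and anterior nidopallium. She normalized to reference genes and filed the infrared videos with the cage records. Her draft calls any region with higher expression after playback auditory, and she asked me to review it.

That label needs evidence from still birds. Song provokes hopping even in unlit cages, and movement induces activity genes in both anterior regions, however the transcripts are measured. She should score movement blind, covering the session and preceding hour, set a cutoff from resting controls, and compare only awake, silent birds below it in both groups. Movers should be reported separately. She may lose half her listeners or more, a tentative figure her videos can check. If a fraction p qualifies, keeping n requires testing about n/p.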